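When you evolve yeast to tolerate a hydrolysate, the obvious choice is to passage it in the cheap production medium. That can cost you most of the sugar. With xylose-engineered Saccharomyces cerevisiae in acidic spent sulfite liquor, lines evolved with urea and minerals become tolerant but reach low densities. Even a fast-starting isolate consumes the hexoses and acetate and leaves almost all the xylose. Giving it yeast extract afterwards does not fix this. Evolving with yeast extract to high density, however, yields some lines that consume the xylose even back in the cheap medium, though with a longer lag there. Be alert whenever your main sugar is consumed last and passages level off at low density.

The likely explanation is that poorly nourished cultures stall before reaching xylose, so passaging rewards only survival and short lag. Alternatively, transfer density may matter more than the supplement.

1. Evolve several parallel lines in hydrolysate with 10 g/L yeast extract, even if production will use only urea and minerals. Let cultures reach an OD600 of about 20 or more before each transfer. Use the supplement and this transfer rule together.
2. Raise the hydrolysate concentration as the lines adapt. One workable schedule goes from 10–20% toward 90%, stepping up when lag and yield stop improving, with 20 g/L extra xylose below 30% hydrolysate and 10 g/L from there to 50%.
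3. Screen isolates from every line in concentrated hydrolysate with the cheap supplement. Some extract-evolved lines grow poorly there despite thriving with yeast extract. Comparing growth in 80% hydrolysate is a workable screen. Look at final density as well as lag, since the quickest starter can leave the xylose untouched.
4. Measure your finalists' xylose consumption in the hydrolysate itself, with the production supplement and at the production pH. The failure depends on conditions, and isolates that leave xylose in hydrolysate still grow on it in clean medium.

This is known for one strain background and one feedstock, and other strains, hydrolysates and cheap media may share the problem. For those, first grow the parent in the strongest hydrolysate it tolerates, comparing the cheap supplement with yeast extract, and measure the xylose left at transfer time. Keep the cheap medium if its cultures finish the xylose and continue to do so as you raise the concentration. Otherwise, include high-density yeast extract lines, and choose the winner by its xylose use in the production medium.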